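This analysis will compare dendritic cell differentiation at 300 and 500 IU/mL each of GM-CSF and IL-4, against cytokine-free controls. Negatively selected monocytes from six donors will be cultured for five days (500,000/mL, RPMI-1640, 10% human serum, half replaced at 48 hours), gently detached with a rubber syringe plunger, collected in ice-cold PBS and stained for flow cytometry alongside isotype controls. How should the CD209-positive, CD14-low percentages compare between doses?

The comparison depends mainly on whether 300 IU/mL is already near the top of the response. IL-4 induces CD209 and, with GM-CSF, drives CD14 down, and both of your doses are within the usual working range. Cytokine depletion could favour the higher dose, but at this density over five days it should be modest, assuming your half-change includes fresh cytokines.

I considered whether cells killed during culture or scraping could be scored as dendritic cells. Dead cells bind antibody nonspecifically, and isotypes correct for that imperfectly. However, to dominate your gate, they would have to be numerous, survive scatter gating and stain strongly for CD209 while staying low for CD14. Nonspecific binding tends to raise both signals. These cytokines also support survival, and immature dendritic cells are loosely attached, so gentle detachment into cold PBS should leave most intact. A viability dye would be a useful confirmation, but I wouldn't expect it to change the result.

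Harvesting losses also need not cancel between groups. Cytokine-free cells tend to adhere more firmly and may survive less well, so the recovered controls could be a selected population. That could shift their percentage somewhat, but would hardly mimic or hide strong CD209 induction. The two treated groups should adhere and survive very similarly, so this error should largely cancel where it matters, provided you pool floating and detached cells in both.

I expect a high and similar CD209-positive, CD14-low percentage at both doses, roughly 70–90% or more in most donors, with few such cells in the cytokine-free controls. Any advantage at 500 IU/mL is likely to be a few percentage points and smaller than the variation between donors. Human serum can leave some residual CD14, so keep the same CD14-low gate across doses and compare them within each donor.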